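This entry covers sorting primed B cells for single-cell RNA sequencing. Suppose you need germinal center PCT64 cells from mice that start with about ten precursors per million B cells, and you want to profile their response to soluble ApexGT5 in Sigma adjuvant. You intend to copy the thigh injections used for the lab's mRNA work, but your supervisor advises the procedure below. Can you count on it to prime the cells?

Yes. With this trimer, adjuvant and precursor frequency, intraperitoneal injection produces durable splenic germinal centers and specific IgG. The same dose in the thigh barely primes, leaving little to sort. Each outcome is established, though not from one side-by-side experiment.

1. Confirm the precursor frequency and the identity of the trimer. Tenfold fewer cells or a few-fold weaker binding gives poor responses even with this procedure.
2. Dilute 10 μg of ApexGT5 in 100 μL of PBS and mix 1:1 with Sigma adjuvant for at least 25 minutes. This is the preparation known to work.
3. Inject the full 200 μL intraperitoneally. This step matters most, because the route that suits the mRNA leaves this protein looking inactive.
4. Collect serum for epitope-specific IgG, which gives you evidence of a response independent of the sorter.
5. Harvest the spleen around day 13, since the recruited precursors are found there, and sort the transferred germinal center cells for sequencing.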